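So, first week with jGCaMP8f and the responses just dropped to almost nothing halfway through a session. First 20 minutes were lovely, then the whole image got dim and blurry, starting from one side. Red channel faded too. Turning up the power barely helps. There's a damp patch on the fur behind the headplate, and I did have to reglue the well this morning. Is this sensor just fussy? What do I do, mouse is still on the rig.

Your immersion water has almost certainly leaked out through the reglued well. The damp fur, the blur spreading from one side and the fading of both channels all fit, so the sensor isn't to blame.

Stop scanning and put the power back to its original setting, since it could damage the tissue once the water is restored. Note your coordinates, raise the objective and refill the well. If the image comes back, that's your answer, and watching the rim for a minute or two should show you the leak. Dry the fur, check that nothing has run into the eyes or electronics, and keep the mouse warm.

To finish today, wick the well dry and seal the gap with a silicone such as Kwik-Cast or Kwik-Sil, allowing 5 to 10 minutes before refilling. Alternatively, use clear ultrasound gel, which mostly stays put in a leaky well. Spin it briefly to remove bubbles. Find your field again using the blood vessels and start a new file, because the baseline will have shifted. Your first 20 minutes should be usable up to where the mean red signal starts falling.

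If refilling doesn't help, look for a bubble under the objective and dip it again at a slight angle, then check the lens and coverslip for glue residue. If it's still blurry, inspect the window for a lifted edge, fluid or blood underneath. A loose window or headplate, or a cold or distressed mouse, means ending the session and speaking to your vet staff.

Afterwards, reattach the well to a clean, completely dry surface with a continuous bead of dental cement, paying particular attention to the back edge, and let it cure fully. Before the next session, fill it for ten minutes and touch a tissue around the outside to catch any seepage.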